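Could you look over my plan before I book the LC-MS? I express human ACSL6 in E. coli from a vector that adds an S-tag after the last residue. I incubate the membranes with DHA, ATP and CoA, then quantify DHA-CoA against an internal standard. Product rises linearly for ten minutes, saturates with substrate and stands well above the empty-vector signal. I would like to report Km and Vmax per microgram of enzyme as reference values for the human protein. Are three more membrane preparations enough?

The S-tag after the last residue matters more than the number of preparations. A short C-terminal tag can leave ACSL6 about tenfold less active per enzyme than an N-terminally tagged version, probably by hindering closure of the small domain that completes the catalytic site. Such an enzyme still gives linear, saturable rates, and LC-MS will faithfully measure its reduced output.

1. Reclone with a start codon, hexahistidine tag, short linker and full-length ACSL6. Put the stop directly after the last native residue. Keep the N-terminal segment, since removing it can change the kinetics.
2. Prepare membranes from this construct, untagged ACSL6, your present construct and empty vector. Use separate cultures, because the C-terminally tagged protein can suppress active enzyme expressed with it.
3. Quantify every version with one antibody against ACSL6 itself, adding the bands near 70 and 140 kDa.
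4. Hold Triton X-100 near 0.1 mM, titrate ATP within 1–20 mM and consume less than 20% of the substrate.
5. At each DHA concentration, calculate (sample rate − empty-vector rate) / ACSL6 amount. Fit Km and Vmax for each construct.
6. Compare the His-tagged and untagged parameters. If they disagree, report the untagged ones as your reference values.

Please don't just multiply your current Vmax by ten. The evidence for that figure is narrow, it does not distinguish Vmax from Km effects, and other labs' results are mixed. Running your old construct beside the new ones will show whether there is a penalty with your isoform and DHA. A match to the literature cannot settle this if the published enzymes also carried C-terminal tags. Spend your replicates on the new set of membranes.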